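Must a spinning bead draw a circle? Biophysicists time rotary enzymes by filming attached beads, and often keep only those tracing neat rings. Many working motors produce smudges, however, so the rule throws away real rotors and can lower the estimated speed. Demanding an ideal appearance excludes genuine cases that lack it.

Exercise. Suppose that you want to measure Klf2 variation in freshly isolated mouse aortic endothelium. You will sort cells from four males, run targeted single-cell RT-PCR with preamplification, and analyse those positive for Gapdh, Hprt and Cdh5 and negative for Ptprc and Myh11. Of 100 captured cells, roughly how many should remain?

Solution. Admission depends on a signal being wholly absent, so any class carrying a trace will fail together. Here, zero Myh11, a smooth muscle marker, is the neat ring. Limited evidence shows that aortic endothelial cells can all carry a little, for unknown reasons. Possibly none will remain, and you would wrongly blame the sort.

Judge Myh11 by amount. Profile smooth muscle from the same aortas and place a cutoff midway between the two populations' median Ct values, provided it falls in a clear gap. Keep Cdh5-positive cells whose Myh11 appears later or never. Confirm that they express endothelial Gpr116 and Eltd1, with little or none of the muscle genes Lgr6 and Mrgprf.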